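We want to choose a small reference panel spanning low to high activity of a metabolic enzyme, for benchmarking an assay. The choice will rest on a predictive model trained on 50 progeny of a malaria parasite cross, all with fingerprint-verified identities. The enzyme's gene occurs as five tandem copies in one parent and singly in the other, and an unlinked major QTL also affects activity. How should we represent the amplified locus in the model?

Mislabelled stocks are the familiar hazard for a reference panel, but fingerprinting covers that. The harder matter is that this locus has both an origin and a size, and a model could be given either. In tandem arrays, size can alter from parent to offspring while the markers of origin remain perfectly intact.

Coding the locus by parental haplotype could lump five-copy clones together with ones that have fallen to one or two. The model would understate the gene's contribution, perhaps dropping it altogether, and a clone picked as a high standard might prove quite ordinary.

Enter it as measured copy number. For all 50 training clones, sequence the culture used for the activity assay and divide mean deduplicated depth across the repeat unit by that of its single-copy flanks. Include copies, major-QTL genotype and their product, so that each background has its own slope, and try copies as categories to check for a plateau. Choose the panel from that model, and count again when you thaw its members for use.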